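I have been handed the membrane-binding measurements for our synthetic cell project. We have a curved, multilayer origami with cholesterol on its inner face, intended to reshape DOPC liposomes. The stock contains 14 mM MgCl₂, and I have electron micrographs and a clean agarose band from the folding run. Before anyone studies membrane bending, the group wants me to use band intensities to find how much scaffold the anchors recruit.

The natural first attempt would be our normal magnesium gel, with some NaCl in the samples to discourage sticking. But the sodium would disperse in the wells, leaving magnesium free to bridge DNA to the lipid. I could end up counting adsorbed scaffolds as anchored.

So I need magnesium out of everything, including the tank. I will spin-filter the stock through five washes of 50 mM HEPES, 500 mM NaCl, pH 7.6, and prepare matching liposomes. After incubation with 0–500 µM lipid, the samples go on an ice-cooled 1.5% gel, cast and run in 0.5× TAE alone. My bound fraction is 1 − I/I₀, from the free bands with and without lipid.

Other groups' outcomes are inconsistent, and the support comes mainly from single-layer origami on DOPC/DOPE. Our dense scaffold may cope less well, so I need fresh micrographs. If it deteriorates, I will raise the NaCl before restoring the minimum magnesium it needs. In each condition, I must see anchor-free scaffold stay unshifted at 500 µM lipid.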